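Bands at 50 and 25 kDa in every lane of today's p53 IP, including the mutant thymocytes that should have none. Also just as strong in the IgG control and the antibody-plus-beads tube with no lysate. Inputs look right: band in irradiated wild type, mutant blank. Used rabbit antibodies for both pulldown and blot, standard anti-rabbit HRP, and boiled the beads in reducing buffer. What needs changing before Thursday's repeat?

Change the secondary. Those bands are the heavy and light chains of your rabbit IP antibody, released by boiling and reduction and detected by the anti-rabbit HRP, as your no-lysate tube shows. The heavy chain sits almost on top of p53, so the IP itself may have worked perfectly well.

For Thursday, I'd use a conformation-specific reagent such as rabbit TrueBlot or VeriBlot, which detects the native blotting antibody and largely ignores denatured IgG. Start at the supplier's dilution, about 1:1,000 for TrueBlot, and block in 5% milk. Keep boiling for 5 to 10 minutes with fresh 50 to 100 mM DTT, because incompletely denatured IgG still shows up. Light-chain-specific anti-rabbit HRP also works, leaving just the harmless 25 kDa band.

If borrowing a primary is quicker, blot with a mouse anti-p53 and an anti-mouse secondary cross-adsorbed against rabbit IgG. Assuming these are mouse thymocytes, 1C12 is suitable, but avoid DO-1, which is for human p53. A directly HRP-conjugated anti-p53 avoids the secondary altogether.

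Whichever you choose, use only about 1 to 2 µg of IP antibody per 0.5 to 1 mg of lysate, and run a 10% gel long enough to spread out the 50 kDa region. If heavy chain still intrudes, crosslink the antibody to the beads with DMP or BS3, wash off uncoupled antibody with a brief acid rinse before use, and elute with 0.1 M glycine at pH 2.5, neutralizing immediately with Tris.

Keep the same controls and save the unbound fraction. You want a band in the irradiated wild-type IP, with nothing at that position in the mutant, IgG or no-lysate lanes. Depletion of p53 from the unbound fraction will independently show that the pulldown worked.

Before then, try the new detection on any leftover eluate, or strip and reprobe today's membrane, checking with substrate first that the old signal has gone. You may get your answer without using more thymocytes.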